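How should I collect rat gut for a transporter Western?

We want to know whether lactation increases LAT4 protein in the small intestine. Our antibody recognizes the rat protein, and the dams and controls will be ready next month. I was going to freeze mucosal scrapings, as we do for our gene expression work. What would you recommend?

Isolate villi first, because scrapings can lose full-length LAT4, probably as digestive proteases reach torn cells. Keep everything ice-cold, with protease inhibitors. Slit the gut, wipe away mucus and shake short pieces through three changes of calcium- and magnesium-free PBS. Give them 30 minutes of slow rotation in PBS plus 2 mM EDTA, then invert in fresh PBS until villi detach. Spin these down at about 400 × g for five minutes, rinse, and only then lyse. This advice rests on limited mouse experience, so check one rat for an intact band and smaller fragments beforehand.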